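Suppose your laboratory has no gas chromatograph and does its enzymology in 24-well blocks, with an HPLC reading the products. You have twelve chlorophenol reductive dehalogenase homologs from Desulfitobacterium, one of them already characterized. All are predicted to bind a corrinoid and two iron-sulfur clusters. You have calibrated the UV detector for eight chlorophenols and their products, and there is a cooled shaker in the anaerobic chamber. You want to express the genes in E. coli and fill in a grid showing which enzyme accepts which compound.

Most people would put all twelve genes behind T7 in BL21(DE3), and they could easily fill the grid with false negatives. That system makes abundant polypeptide, but the HPLC sees product only from enzyme that has folded and received its cofactors. Changing the vessel and detector does nothing to alter that.

So first, put the characterized gene under trc in DH5α. Yes, I mean the cloning strain. The host alone can make a severalfold difference. Slower synthesis may let assembly keep up, although the promoter's own contribution is unknown. If you can obtain a strain engineered for iron-sulfur assembly, try it ahead of either.

Second, add the B12 uptake genes, btuCEDFB, on high-copy pRSFDuet. You will object that this is a T7 vector and DH5α has no T7 polymerase. Include it anyway, because leaving it out can cost about half your cobalt loading and activity. Background transcription from many copies may be enough, though that is unproven. Do not assume that an arabinose-driven helper would do better.

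Third, grow the blocks aerobically in rich medium, and give them 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill them, purge with nitrogen, add iron and cysteine, and induce overnight at 15 °C with 1 mM IPTG. Exclude oxygen from then on.

Fourth, test my advice, because it rests on very few enzymes. Give some wells to BL21(DE3) with the same two plasmids, and some to DH5α with empty pRSFDuet as the helper. Assay lysates with titanium(III) citrate and methyl viologen, and choose whichever gives the most product per amount of cells. Only then run the other eleven genes.

Fifth, scale up and purify each enzyme, since loading varies widely between homologs. A complete molecule has one cobalt, eight irons and eight acid-labile sulfides. Occupancy is moles of cobalt divided by moles of enzyme, and specific activity divided by occupancy estimates the activity of the loaded fraction. Mark an empty row with poor occupancy as undecided.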